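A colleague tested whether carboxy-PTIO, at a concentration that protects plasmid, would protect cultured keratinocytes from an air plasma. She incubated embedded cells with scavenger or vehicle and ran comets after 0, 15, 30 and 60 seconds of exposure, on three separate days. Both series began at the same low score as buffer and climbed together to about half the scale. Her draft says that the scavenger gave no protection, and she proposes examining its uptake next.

Comet scores like these reflect background breaks, breaks from exposure and any breaks caused by the pretreatment. That last source causes trouble when a scavenger that protects plasmid injures living cells and conceals its own benefit. Carboxy-PTIO can do this in lymphocytes, where visual scores can sit near 60% with or without plasma. Its record in other cells and assays is mixed, so anyone using it should look at their own unexposed cells.

Her zero-second slides answer that question. They received the full scavenger incubation and scored the same as buffer, so the reagent caused no detectable damage. The curves also stayed well below the ceiling, leaving room for a difference to appear.

Her reading is right, and the usual calculation applies. Protection is 1 − (S − S₀)/(V − V₀), with S and V the exposed scavenger and vehicle scores and S₀ and V₀ their starting values. Equal rises give zero protection.

She should go ahead with the uptake work, also considering depletion and the possibility that nitric oxide contributes little here.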